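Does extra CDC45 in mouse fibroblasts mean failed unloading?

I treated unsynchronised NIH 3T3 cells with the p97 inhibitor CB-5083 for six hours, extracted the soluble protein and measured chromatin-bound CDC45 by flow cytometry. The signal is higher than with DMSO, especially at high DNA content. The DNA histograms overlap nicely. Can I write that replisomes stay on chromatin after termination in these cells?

Not yet, because stalled forks also hold CDC45. Inhibiting p97 appears to stall all phases together, so histograms can overlap while the treated cells barely move. That evidence comes from human lines, so test your fibroblasts directly.

Give 10 µM EdU for 20–30 minutes before any drug, and harvest one dish as time zero. Wash the others and add inhibitor or DMSO. Collect at three hours, at six hours, and when a pilot shows that controls finish S phase. Stain for EdU, DNA and phospho-histone H3.

For undivided EdU-positive cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). In DMSO this should climb from about 0.5 towards 1. Compare the climb under the drug, along with the fractions reaching 4N or returning to G1. Also compare mitotic fractions, and give separate dishes a final EdU pulse.

If treated cells keep pace and synthesise DNA normally, extra CDC45 in G2 supports your claim. If they lag, your signal may mix stalled and terminated replisomes. Confirm retention by depleting LRR1 or UBXN7.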